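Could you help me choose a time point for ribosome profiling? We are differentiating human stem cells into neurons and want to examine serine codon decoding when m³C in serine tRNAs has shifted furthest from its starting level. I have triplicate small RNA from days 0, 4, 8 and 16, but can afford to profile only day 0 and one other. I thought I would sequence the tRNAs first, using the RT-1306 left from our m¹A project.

Your choice of day will rest on mismatch rates, and I would generate them with ProtoScript II. Being evolved for m¹A gives RT-1306 no assured advantage at m³C. ProtoScript II crosses m³C well, despite being an M-MuLV enzyme, and can yield slightly more mismatches.

Add a synthetic m³C spike-in, ligate the 3′ adapter and treat a portion with AlkB D135S. Reverse transcribe in the supplied buffer with 1 mM dNTPs and 10 mM DTT at 42 °C for one hour, followed by 35 °C for 16 hours. Ligate the second adapter to the cDNA so that stopped products survive.

Support for the ranking is limited to one sequence context, and a better buffer might favor RT-1306. To check, run both on the spike-in and compare mutated read-through reads as a share of all reads reaching the site.

For each serine tRNA, calculate the non-C fraction at position 32, keeping sites where AlkB at least halves it. Profile the day with the largest shift from day 0 that holds across replicates. Relative rates suffice for that decision.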